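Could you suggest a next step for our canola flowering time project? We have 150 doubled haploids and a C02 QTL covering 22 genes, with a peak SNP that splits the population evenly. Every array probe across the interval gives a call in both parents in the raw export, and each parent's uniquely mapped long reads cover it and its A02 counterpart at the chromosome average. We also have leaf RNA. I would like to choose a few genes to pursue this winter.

Compare the parental alleles of those 22 genes directly, using your reads. Prioritise coding or promoter differences in plausible flowering genes, verify them with C-specific PCR and sequencing, and measure copy-specific expression in your RNA. Take the strongest candidates into functional tests.

An evenly segregating SNP can mislead when one parent has lost the segment and the probe apparently detects its homoeologue. That would leave a run of failed neighbouring probes and almost no read coverage. Your complete raw calls and normal depth on both chromosomes show that the copies are present, so go ahead.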